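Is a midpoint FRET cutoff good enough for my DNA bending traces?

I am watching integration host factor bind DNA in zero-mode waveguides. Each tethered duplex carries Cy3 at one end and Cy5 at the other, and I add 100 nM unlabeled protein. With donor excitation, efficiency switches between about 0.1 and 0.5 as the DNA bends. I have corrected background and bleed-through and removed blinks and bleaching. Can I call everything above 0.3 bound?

Yes. Efficiency cutoffs mislead in waveguides when acceptor-labeled protein sticks to the surface, lifting the acceptor signal without lowering the donor, even under donor-only excitation. That situation calls for a per-trace threshold on A × (D − D0)², the acceptor intensity times the squared departure of the donor from its unbound level.

Your protein carries no dye, so any that sticks adds no acceptor signal. Go ahead with 0.3, which lies midway between your states, and overlay the calls on a few traces to see that they follow the opposing intensity steps.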